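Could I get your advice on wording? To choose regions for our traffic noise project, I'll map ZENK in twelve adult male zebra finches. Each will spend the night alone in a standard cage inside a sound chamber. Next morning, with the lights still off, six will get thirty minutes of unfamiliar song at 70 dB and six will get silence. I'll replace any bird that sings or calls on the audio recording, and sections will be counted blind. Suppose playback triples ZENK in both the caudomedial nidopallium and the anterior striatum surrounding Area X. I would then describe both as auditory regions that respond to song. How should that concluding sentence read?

The design supports the claim that playback raises ZENK. Overnight isolation lowers the baseline, blind counting protects the measurement, and a threefold difference should be detectable with six birds per group. The weak step is the word "auditory", which assumes that hearing was the only thing the groups did differently.

ZENK reports activity whatever its cause. Excluding birds that sing or call deals with vocal production, but a silent bird can still hop, turn and flutter. Unfamiliar song could rouse the playback birds while the controls sleep, and the striatum around Area X belongs to circuitry involved in body movement. Thirty minutes of restlessness could therefore induce ZENK there in birds that all pass your audio screen.

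The best defence is darkness, since zebra finches generally sit still with the lights off. That lowers the risk considerably, but a standard cage leaves them free to move, and screening for vocalizations does not establish stillness. Moreover, strong induction in a movement-related region is precisely the result that would make me doubt that darkness had worked. Auditory input to this striatum is possible, but these counts could not distinguish it from movement or arousal.

The same objection has little force for the caudomedial nidopallium, which receives input from the primary auditory forebrain and has independent grounds for the label. The distinction matters for your project, because traffic noise could also change restlessness, which you might then misread as altered hearing.

Write: "Song playback tripled ZENK in the caudomedial nidopallium, consistent with its auditory role, and in the anterior striatum surrounding Area X, where the increase may reflect movement or arousal." Record infrared video of both groups so you can compare striatal counts with movement. I am confident in choosing the nidopallium as your auditory region; movement is an unproven explanation for the striatum, but plausible enough to withhold that label.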